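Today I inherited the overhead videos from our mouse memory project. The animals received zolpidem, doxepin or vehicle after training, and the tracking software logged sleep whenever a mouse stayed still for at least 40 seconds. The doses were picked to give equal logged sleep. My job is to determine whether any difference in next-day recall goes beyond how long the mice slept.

The camera only knows that a mouse stopped moving. Doxepin could produce more motionless wakefulness than zolpidem, so equal logged sleep may conceal unequal real sleep, even after subtracting vehicle. I need simultaneous video and EEG/EMG under all three treatments, at our doses and timing. Video minus EEG will give each treatment's bias. I will accept the match only if confidence intervals for the drug differences in EEG total and NREM sleep exclude a substantial share of the gain. Meanwhile, better recall could simply reflect more sleep.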